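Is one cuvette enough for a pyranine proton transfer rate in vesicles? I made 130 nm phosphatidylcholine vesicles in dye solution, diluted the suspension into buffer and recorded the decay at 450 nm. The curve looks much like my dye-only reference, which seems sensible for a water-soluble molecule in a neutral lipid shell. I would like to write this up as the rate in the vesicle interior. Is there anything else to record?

Curves like yours arise because vesicles capture only a tiny share of the solution as they close. The remaining dye stays outside and supplies most of the photons, and dilution does not change that proportion. You have mainly measured pyranine in buffer.

Gel-filter the suspension and record again promptly, keeping the buffer and pH of your two existing samples. Expect the enclosed dye to transfer its proton at around 5 ns⁻¹, against about 9 ns⁻¹ when free. Fit the first part of the decay, allowing for the instrument response, with an adjustable time constant starting at 200 ps. Should the curve still match your reference, rule out leaks and column carryover before calling the interior bulk-like.

Contact with the bilayer is the likely reason for the slowing, even with neutral lipid. Neither the size of the effect nor its cause is firmly established, so rely on your own fit and check for association by anisotropy. Also, a slower decay does not mean you are watching surface proton transfer. That calls for dye anchored to a lipid.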